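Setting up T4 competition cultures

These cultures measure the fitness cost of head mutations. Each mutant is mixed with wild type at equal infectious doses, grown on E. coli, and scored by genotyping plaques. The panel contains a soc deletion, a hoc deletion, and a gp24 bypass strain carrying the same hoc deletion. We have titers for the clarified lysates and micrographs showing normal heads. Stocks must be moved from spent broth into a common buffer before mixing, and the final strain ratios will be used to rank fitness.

The usual preparation sends every lysate through one hollow-fiber program and applies the wild-type yield to all of them. However, particles lacking both gp24 and Hoc can be retained yet inactivated. That strain would start out underrepresented, and a processing loss would be scored as poor fitness. Normal micrographs do not exclude this, and neither does Hoc's small role in heat tolerance.

1. Flag strains missing both proteins, because the combination is the warning sign.
2. Calculate the inoculum needed. Competitions usually take little phage, so dilute stocks often suffice. If they do not, grow a richer lysate or test precipitation or gentle centrifugal concentration on an aliquot, since neither is known to be safe.
3. Exchange flagged strains on gravity-fed Sepharose 4B in the final buffer, which avoids pumping. Collect the void peak, where phage elutes, and divide large volumes among runs.
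4. Permit hollow fiber only after a small pilot beside wild type at the intended pressure, flow and pass count. Supporting evidence is sparse, so no borrowed loss figure will do. Keep an unpumped portion in final buffer for the same duration.
5. Titer input, exchanged material, concentrate, permeate and the unpumped portion in replicate on one day. Compute each recovery as (output titer × output volume)/(input titer × input volume), because shrinking volume conceals losses.
6. Rinse the system and titer the rinse to detect holdup. Permeate counts reveal leakage, and decline without pumping points to buffer or temperature. Suspect mechanical damage for any mutant-specific remainder.
7. Commit the bulk lysate only when repeated pilots give enough infectious phage. Keep bypass stocks cool and near neutral pH to limit further decline.
8. Retiter before mixing, and genotype plaques from the starting mixture. Divide the final mutant-to-wild-type ratio by this measured starting ratio, so that preparation losses do not enter the ranking.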